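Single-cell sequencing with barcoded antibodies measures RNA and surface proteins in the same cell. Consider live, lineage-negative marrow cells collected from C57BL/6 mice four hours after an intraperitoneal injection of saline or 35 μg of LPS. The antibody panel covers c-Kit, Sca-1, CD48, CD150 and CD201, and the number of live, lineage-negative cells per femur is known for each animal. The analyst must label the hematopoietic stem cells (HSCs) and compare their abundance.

Assign HSC identity from the antibody signals, selecting c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells with common thresholds across samples. Exclude CD201 and its gene, Procr, from the labeling rule and from any stem cell signature score.

Although both are useful markers in resting marrow, transcript and protein decline steeply by four hours after LPS. A label based on either misses responding HSCs. Agreement between RNA and protein can make the apparent depletion convincing, even though the conventionally defined population keeps its size.

For each animal, divide labeled HSCs by all lineage-negative cells passing quality control, then multiply by lineage-negative cells per femur. Within the labeled population, summarize Procr expression, CD201 signal and the numbers above and below antibody background. Reciprocal changes in these subsets with a constant sum indicate altered phenotype.

The conventional definition has only limited validation under these conditions. Examine Sca-1 and c-Kit distributions for shifts, and pilot other doses, times or stimuli, since Sca-1 induction can cause progenitors to be mislabeled. Only transplantation measures functional HSC numbers.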